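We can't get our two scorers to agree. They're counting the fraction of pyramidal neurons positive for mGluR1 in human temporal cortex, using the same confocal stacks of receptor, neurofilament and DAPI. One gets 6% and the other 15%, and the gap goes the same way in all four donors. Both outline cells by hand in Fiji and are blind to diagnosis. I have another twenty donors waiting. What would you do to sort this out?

A gap that always runs one way suggests they're using different rules, so I'd compare their calls cell by cell before starting more donors. Overlay both Fiji ROI sets on two stacks per donor and sort the disagreements into which cells were included, which were called positive, and where the outlines ran.

If they chose different cells, tighten the definition of pyramidal. Neurofilament can also label large multipolar cells that are probably interneurons, and certain interneurons are very rich in mGluR1, so including them could produce this gap. Require a pyramidal soma, a dominant apical dendrite directed toward the pia and a nucleus within the stack, and select cells with the receptor channel hidden.

If they disagree about the same cells, replace judgment by eye with a measured cutoff, such as three standard deviations above local background. Generous outlines pick up receptor-rich dendrites passing by, so measure in single planes, just inside the soma. Mask lipofuscin too, as it easily passes for signal in human cortex.

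Write the rules down with example images, then test them on about 200 fresh cells, aiming for a kappa near 0.8 with no consistent offset. Double-score a fifth of the remaining stacks to catch drift. Before reporting the positives as pyramidal, check on a few sections that mGluR1 also overlaps with neurogranin or CaMKIIα, since both scorers could agree on the wrong cells. If cell identity stays contentious, stain a subset with GAD67 added.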